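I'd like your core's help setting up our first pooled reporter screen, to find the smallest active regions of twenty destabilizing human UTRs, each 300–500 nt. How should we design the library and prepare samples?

I'd tile the UTRs in a synthesized oligo pool, clone it into a reporter's 3′ UTR, and measure each fragment's RNA abundance relative to its DNA. This assumes they are 3′ UTRs acting through RNA decay.

1. First confirm that several full-length UTRs lower reporter RNA in your chosen cells.
2. Design 150, 100 and 50 nt tiles at 10 nt steps, giving about 1,900 fragments. Long tiles preserve structured elements, while short ones refine boundaries. Pad them to equal length with neutral sequence.
3. Add scanning 10 nt substitutions across suspected elements, about 100 neutral or scrambled controls, and known destabilizing elements with their inactive mutants.
4. Amplify the pool for about 10 to 15 cycles and clone it downstream of GFP. Aim for 10 to 20 barcodes per fragment, and sequence the plasmid pool to link barcodes to inserts and exclude synthesis errors.
5. Transfect at least three independent replicates, with around five to ten million cells each and a modest DNA dose to avoid saturating decay factors. Harvest RNA and DNA from the same cells at 24 to 48 hours.
6. Treat the RNA with DNase, reverse transcribe with a reporter-specific primer carrying a unique molecular identifier, and include no-RT controls. Keep PCR in the exponential phase and allow roughly ten million reads per sample.
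7. Normalize RNA/DNA ratios to the neutral controls and look for runs of overlapping active tiles. Their shared sequence is your candidate minimal region, which you should test alone and delete from the full UTR. Keep a reproducibly active short tile even if longer ones containing it are inactive, since those may end partway through a dispensable hairpin whose remnant mispairs with the element.

Single-copy integration at a landing pad is better if effects are small, and sorting on fluorescence is better if translational repression also matters. Check hits for cryptic splicing or polyadenylation, which can mimic decay, and confirm the best with a transcription shutoff time course.

Before ordering, send us the UTR sequences, cell line and vector map so we can check cloning sites and primer compatibility.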